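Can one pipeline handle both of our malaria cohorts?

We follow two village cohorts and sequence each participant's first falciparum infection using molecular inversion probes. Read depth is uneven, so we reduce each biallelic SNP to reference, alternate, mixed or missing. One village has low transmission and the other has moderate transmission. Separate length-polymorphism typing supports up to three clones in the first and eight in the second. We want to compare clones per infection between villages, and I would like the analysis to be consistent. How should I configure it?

Accepted answer: Share the rule for choosing settings, and let the values differ. Your reduced calls suit THE REAL McCOIL's categorical method. Fit each village separately, with maxCOI equal to its highest credible count from independent typing, so 3 and 8. Start M0 inside each range.

It is tempting to give both a ceiling of 20 and assume that only heavily mixed infections could be affected. In fact, where transmission is low, samples without a single mixed call can be pushed toward that ceiling. This particularly affects those with many missing calls, which uneven depth creates, or a preponderance of minor alleles. A few such errors could narrow the real difference between your villages.

Before comparing, tabulate missing, mixed and homozygous minor-allele fractions per infection. Repeat each fit under other ceilings and starting values, watching whether single-clone calls stay put. Jumps without mixed calls are spurious, whereas richly mixed samples pressed against the ceiling may need a higher one.

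Report those alternative fits too. The evidence is from simulations, and a ceiling set too low can build in the difference you expected.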